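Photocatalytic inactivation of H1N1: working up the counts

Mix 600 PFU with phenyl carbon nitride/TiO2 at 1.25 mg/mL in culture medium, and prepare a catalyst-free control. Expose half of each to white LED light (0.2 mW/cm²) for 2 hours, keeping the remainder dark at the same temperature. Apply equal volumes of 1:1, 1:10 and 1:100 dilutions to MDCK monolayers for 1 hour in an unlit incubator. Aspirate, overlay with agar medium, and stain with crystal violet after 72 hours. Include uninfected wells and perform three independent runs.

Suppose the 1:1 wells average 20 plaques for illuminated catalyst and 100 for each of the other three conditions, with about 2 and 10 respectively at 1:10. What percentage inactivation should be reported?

Because the catalyst goes onto the cells with the virus, I would first ask whether it could lower the counts without inactivating anything, by binding virions or interfering with the monolayer. Your dark catalyst wells carry the same particle load and give 100 plaques, just like the catalyst-free wells, so neither effect is appreciable. Adsorption takes place in an unlit incubator, which also leaves little opportunity for photocatalysis to continue on the cells.

The dark control does not cover longer-lived products made during illumination, such as peroxide, which might make the cells less able to support plaques. To explain your result, these would have to suppress plaque formation fivefold during a one-hour exposure while leaving a stainable monolayer. Their effect should also fade on dilution, yet you see the same ratio at 1:10. Those counts are small, so they are only supporting evidence, but with such weak light and the inoculum aspirated, I think this explanation is unlikely.

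Illumination could also change the medium itself, since riboflavin is a photosensitiser. However, the illuminated catalyst-free sample matches the dark one, so light alone causes no detectable loss here. All three controls give you the same denominator, and the roughly tenfold fall on dilution argues against serious undercounting from merged plaques.

I would report 80% inactivation, calculated as 100 × (1 − 20/100), which is a fivefold or about 0.7 log10 reduction in infectious titre. State that this applies to 1.25 mg/mL catalyst in culture medium after 2 hours of white light at 0.2 mW/cm². Base the figure on the 1:1 wells, with the spread across your three runs, and treat the 1:10 wells as a consistency check. The 1:100 wells will have too few plaques to be useful.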